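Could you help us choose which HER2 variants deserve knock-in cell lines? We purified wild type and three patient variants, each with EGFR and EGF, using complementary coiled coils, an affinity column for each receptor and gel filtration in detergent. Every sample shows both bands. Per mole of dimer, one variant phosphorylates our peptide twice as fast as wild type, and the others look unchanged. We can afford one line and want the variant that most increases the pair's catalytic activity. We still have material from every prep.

Hold off choosing until you know what each tube contains. EGF drives EGFR to pair strongly with itself, and your purification can leave about one homodimer for every heterodimer without any obvious sign. A variant that merely changes this proportion could look activating, while a real activator could look unchanged.

1. Measure composition in all four assayed pools. This matters most. Obtain the EGFR:HER2 molar ratio R by quantitative mass spectrometry. If only the two dimers are present, the heterodimer fraction is f = 2/(R + 1). Check any saved fractions for drift across the peak.

2. Examine the competition. Put different fluorescent tags on the receptors and run fluorescence-detection gel filtration with and without EGF and the coils. Be wary if homodimers form easily but heterodimers need tethering.

3. Cross-check f by cryo-EM, allowing for both species and counting before discarding classes. Heterodimer ectodomains may tilt relative to the micelle while homodimers stand upright. Evidence for that cue is limited to kinase-deleted receptors, and counts are approximate.

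4. Assay EGF-bound EGFR homodimers under the same conditions to get k_homo. For each pool, calculate k_het = [k_obs − (1 − f) × k_homo]/f and propagate the errors, including that in f. At f = 0.5, the answer can range from zero to double your observed rate.

5. Test the correction, since it assumes independent activities and has not been validated here. Replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers while preserving HER2 binding and phosphorylation. Replacing HER2's arm, residues 270–285, impairs the heterodimer and supplies a negative control. Neither construct is established for purification or turnover work, so measure their composition too.

Choose the variant with the highest corrected turnover, provided its advantage exceeds the uncertainty and persists with arm-replaced EGFR. Your cell line will then test whether an effect in tethered receptors carries over to transient contacts in a membrane.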